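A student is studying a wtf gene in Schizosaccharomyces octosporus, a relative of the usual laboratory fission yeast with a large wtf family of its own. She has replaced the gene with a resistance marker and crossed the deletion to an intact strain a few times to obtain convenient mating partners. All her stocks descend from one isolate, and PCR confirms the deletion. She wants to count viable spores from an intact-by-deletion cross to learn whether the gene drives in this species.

**1. What should she check before mating, and why is her PCR insufficient?**

She should sequence the target's closest paralogs in both actual parents. During an ordinary cross, gene conversion can copy driver sequence into a paralog, making an antidote that weakens or hides drive. Neither shared ancestry nor band size excludes this.

She ranks the paralogs by protein similarity to the target's poison, keeping imperfect matches. Close antidote-only genes, which lack the short poison transcript or its start codon, come first. She amplifies the target locus and each candidate from unique flanking DNA and Sanger-sequences the entire genes. Short reads can map to the wrong copy, so with many candidates she should consider long reads.

**2. What does she look for, and what does she do about it?**

She aligns each allele to its reference, the other parent's allele and the driver. She looks for copied tracts, especially in the last exon, and compares repeat counts and C-terminal residues. If either parent has a suspect allele, she chooses another verified stock or deletes that locus in both. Similarity only nominates a suppressor, so she compares crosses with and without it.

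**3. How should she interpret the counts?**

Expected driver transmission is T = 1/[2 − k(1 − p)]. The fraction of unprotected spores killed is k = 2 − 1/T, taken from a suppressor-free cross. The fraction of driver-free spores inheriting a fully effective suppressor, p, is r if only the driver parent carries it, 1 − r if only the deletion parent does, and 1 if both do. She estimates the recombination fraction r from driver-bearing spores, since killing distorts the rest. In a double heterozygote, spores lacking both genes should be depleted.

If no drive appears, she tests one integrated copy in a divergent isolate against an empty vector, because her screen misses unrelated suppressors. Laboratory evidence for such conversion is thin and comes from S. pombe, so her own crosses must decide.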